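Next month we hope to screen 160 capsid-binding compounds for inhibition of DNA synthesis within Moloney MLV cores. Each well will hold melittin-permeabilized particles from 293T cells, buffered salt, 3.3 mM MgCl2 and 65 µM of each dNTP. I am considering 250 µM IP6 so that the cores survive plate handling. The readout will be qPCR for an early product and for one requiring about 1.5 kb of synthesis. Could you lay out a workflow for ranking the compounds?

The most important change is to add millimolar ribonucleotide. Your cores need it for efficient synthesis even though it is not a DNA substrate. Without it, even untreated wells will make little long DNA, leaving you little signal to inhibit.

1. Put 6.7 mM ATP, matched to the buffer's pH, in the master mix. CTP at 6.7 mM also gives full activity, as does a blend of 6.7 mM ATP, 1.75 mM GTP, 0.7 mM UTP and 0.18 mM CTP. Diluting that blend fivefold or dropping its ATP cuts yield sharply. GTP or UTP alone at 6.7 mM will not do the job.

2. Reduce IP6 to 40–80 µM. Your proposed level would preserve more cores, but anything above 160 µM strongly inhibits synthesis when ribonucleotides are present. High IP6 without them supports far less synthesis than the complete mix.

3. Leave magnesium and dNTPs as planned, since the recipe may or may not carry over to other concentrations.

4. Before using any compounds, run the complete mix beside wells lacking ATP and wells lacking dNTPs. The latter measure DNA already in the preparation. Confirm that the complete mix puts the long product well above that background.

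5. Add compounds before starting synthesis with dNTPs. Keep particle input, solvent concentration and incubation time equal, and place replicate solvent-only and dNTP-free wells on each plate.

6. Convert the qPCR readings to copy numbers. For each target, calculate the remaining activity as (compound − background) / (solvent control − background).

7. Retest candidates across a dose range, and check whether they inhibit the qPCR itself or released reverse transcriptase copying MS2 RNA. The MS2 assay needs no ribonucleotides.

Rank by DNA yield, because a surviving core is not necessarily a working one. Once the control wells separate cleanly, run the screen with 6.7 mM ATP and 60 µM IP6.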